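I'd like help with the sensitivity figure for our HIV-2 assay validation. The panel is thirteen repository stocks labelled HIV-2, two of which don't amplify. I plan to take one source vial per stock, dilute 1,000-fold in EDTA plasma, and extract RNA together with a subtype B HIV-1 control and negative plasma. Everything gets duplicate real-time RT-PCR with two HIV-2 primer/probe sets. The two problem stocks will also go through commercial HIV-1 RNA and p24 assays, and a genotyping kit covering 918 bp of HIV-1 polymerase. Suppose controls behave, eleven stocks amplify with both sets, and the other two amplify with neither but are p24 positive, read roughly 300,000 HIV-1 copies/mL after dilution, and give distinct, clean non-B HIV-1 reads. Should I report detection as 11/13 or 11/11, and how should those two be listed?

Removing failures from a denominator needs independent evidence, so I'd first ask whether the HIV-1 could have entered in your own laboratory. A reading of 300,000 copies/mL after dilution implies about 300 million per mL in the stock. Reaching that by contamination would take roughly a microlitre of similarly concentrated culture per millilitre of plasma, far more than ordinary aerosol carryover, and stray amplicon would not supply p24. A tube swap could deliver enough, but your HIV-1 control is subtype B, whereas these are two distinct non-B viruses. You would need two other high-titre sources and two substitutions, which is unlikely. With one vial per stock, you can't establish where the labelling went wrong, but you can say what was tested.

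The other concern is that HIV-2 is present and your assay missed it. Capsid cross-reactivity could contribute to a p24 signal, but it can't explain clean HIV-1 polymerase sequence across 918 bp. A mixed culture isn't strictly excluded, since the HIV-1 kit would overlook HIV-2. However, assuming a detection limit of roughly 100 copies/mL, amplifiable HIV-2 would have to be about 3,000-fold scarcer than the HIV-1. Otherwise it would have to escape both primer/probe sets, in both stocks. Abundant HIV-1 shouldn't consume HIV-2-specific reagents, and its successful amplification argues against general inhibition or RNA loss.

I'd report 11/11 (100%, exact 95% confidence interval about 72 to 100%), stating alongside it that thirteen stocks were tested and two were excluded after independent identification as HIV-1. List those separately by repository identifier and lot as "supplied as HIV-2; identified as non-B HIV-1; HIV-2 RNA not detected", with their RNA, p24 and sequence results. Notify the repository, which can check a fresh vial, but your figure needn't wait for that.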